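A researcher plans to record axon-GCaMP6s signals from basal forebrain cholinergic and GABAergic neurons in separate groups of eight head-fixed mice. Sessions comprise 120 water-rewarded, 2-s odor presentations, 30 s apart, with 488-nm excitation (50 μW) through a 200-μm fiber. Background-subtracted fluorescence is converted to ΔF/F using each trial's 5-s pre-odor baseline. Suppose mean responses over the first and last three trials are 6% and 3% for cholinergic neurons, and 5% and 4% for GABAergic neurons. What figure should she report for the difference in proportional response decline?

Proportional decline is the fall in response divided by the initial response. For cholinergic neurons this is (6 − 3)/6, or 50%, and for GABAergic neurons it is (5 − 4)/5, or 20%.

Could faster bleaching in one population create that gap over the roughly hour-long session? Bleaching removes indicator from the baseline and the response together. Because background is subtracted and each trial is divided by its own baseline, that loss cancels: a signal dimmed by a fifth still gives the same ΔF/F, whatever happens in the other group. To halve the cholinergic response, there would have to be both severe bleaching and a large uncorrected background, which is implausible with 50 μW excitation and background subtraction. Bleaching within the few seconds of one trial is negligible.

The declines can therefore be compared directly, with uncertainty calculated across the eight mice in each group. She should report that the decline was 30 percentage points greater in cholinergic neurons, at 50% versus 20%.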